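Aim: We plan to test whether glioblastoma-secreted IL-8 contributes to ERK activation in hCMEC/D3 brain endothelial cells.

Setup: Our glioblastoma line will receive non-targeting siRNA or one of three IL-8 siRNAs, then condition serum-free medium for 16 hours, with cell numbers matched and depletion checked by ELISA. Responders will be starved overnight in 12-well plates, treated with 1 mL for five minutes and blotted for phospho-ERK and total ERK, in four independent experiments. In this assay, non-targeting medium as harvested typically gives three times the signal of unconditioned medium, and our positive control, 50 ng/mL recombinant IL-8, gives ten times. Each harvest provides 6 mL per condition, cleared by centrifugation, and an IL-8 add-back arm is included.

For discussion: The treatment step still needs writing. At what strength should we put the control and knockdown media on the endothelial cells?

Our non-targeting medium already gives a threefold signal as harvested, so the main question is whether removing IL-8 from it would produce a visible fall. If that medium drove ERK as hard as the cells or the blot allowed, we could lose much of the IL-8 and see no change. But recombinant IL-8 gives tenfold in the same assay, so both the cells and the detection have plenty of room above our working signal. It also makes it unlikely that the medium holds enough IL-8 to exhaust the response through its receptors.

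Diluting would therefore probably just shrink the difference we need to measure. If IL-8 accounts for half of the rise above background, complete depletion would take us from threefold to about twofold. At half strength, assuming a roughly proportional response, we would be comparing twofold with one and a half, which is harder to resolve in four sets of blots.

Concentrating might look attractive for the same reason, but it need not improve the comparison. We would also enrich other secreted activators of ERK, which could mask the contribution of IL-8, and a protein this small can be lost on or through a filter. It would eat into our 6 mL as well, whereas the unprocessed harvest comfortably covers the 1 mL treatment, the add-back and the ELISA.

Spent medium is a smaller worry. A five-minute exposure leaves little time for nutrient shortage to matter, and control and knockdown media are conditioned for the same 16 hours by matched cell numbers. There is no serum to swamp the response, and unconditioned medium accounts for the disturbance of changing the liquid. Our three siRNAs and the add-back already address the possibility that knockdown changes something other than IL-8.

We can be fairly confident that the straightforward choice is right. We will put both control and knockdown media on undiluted, as harvested and cleared, replacing the starvation medium with 1 mL per well for five minutes.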